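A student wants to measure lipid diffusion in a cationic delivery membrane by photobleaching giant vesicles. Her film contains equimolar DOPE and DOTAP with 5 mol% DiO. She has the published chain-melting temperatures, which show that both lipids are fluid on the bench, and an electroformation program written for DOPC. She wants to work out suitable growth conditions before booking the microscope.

Each vesicle starts as a bilayer peeling from a stack. Peeling requires both fluid chains and separable layers, but melting temperatures establish only the first. With 5 mol% aromatic dye, DOPE/DOTAP layers can interconnect around 20 °C and above, whereas near 4 °C they remain lamellar. It follows that she should electroform cold, at 3 ± 1 °C for three hours, with the amplitude raised above her DOPC value. Extra field alone leaves the second requirement unmet. This mechanism is inferred, so she should check the prediction against an otherwise identical uncooled run.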